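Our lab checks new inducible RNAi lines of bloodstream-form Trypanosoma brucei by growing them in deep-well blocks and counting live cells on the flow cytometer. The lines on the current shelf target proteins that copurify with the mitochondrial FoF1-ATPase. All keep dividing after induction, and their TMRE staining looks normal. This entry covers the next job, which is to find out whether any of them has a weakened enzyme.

1. Titrate carboxyatractyloside, which blocks the ADP/ATP carrier feeding the enzyme. Spare capacity hides partial loss from TMRE. Expect strong knockdowns to become only about twice as sensitive to oligomycin, but tenfold or more to carboxyatractyloside.
2. Induce for about four days, so existing complexes run down.
3. Use ten threefold dilutions, starting in the millimolar range, because intact cells need high doses.
4. Normalize counts to each culture's drug-free wells, since baselines differ, and calculate EC50(uninduced)/EC50(induced).
5. Include parental cells and a known subunit knockdown, because evidence is limited and shifts must exceed your scatter.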